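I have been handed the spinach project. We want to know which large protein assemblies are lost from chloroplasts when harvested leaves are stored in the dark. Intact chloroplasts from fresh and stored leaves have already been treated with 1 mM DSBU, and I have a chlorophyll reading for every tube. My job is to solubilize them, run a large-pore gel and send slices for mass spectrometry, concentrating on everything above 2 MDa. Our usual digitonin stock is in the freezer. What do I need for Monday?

I should extract with 1% SDS. Chloroplasts that are already cross-linked largely resist digitonin, and dodecyl maltoside would give me little above 2 MDa. The covalent links can hold the assemblies together, so my concern is getting them into solution. I will incubate for 20 minutes at room temperature, spin briefly, and run the gel with 0.1% SDS in the cathode buffer and no Coomassie anywhere. Support for this is limited and comes from Arabidopsis, so I will compare detergents on spare spinach by high-mass MS signal and include an SDS lane without DSBU.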